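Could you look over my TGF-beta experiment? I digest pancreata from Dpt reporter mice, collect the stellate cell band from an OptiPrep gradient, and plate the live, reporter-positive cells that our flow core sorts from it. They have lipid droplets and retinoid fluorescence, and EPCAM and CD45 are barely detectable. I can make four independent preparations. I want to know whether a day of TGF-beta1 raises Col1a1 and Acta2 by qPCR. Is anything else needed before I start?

Go ahead with the cells as you prepare them now, and analyse this as an ordinary paired treatment experiment.

Extra purification matters when the gradient band is plated directly or sorted on retinoid fluorescence alone. Mesothelial cells from the pancreatic surface can then form a sizeable share of the culture despite reassuring droplet, EPCAM and CD45 results. That situation calls for measuring GPM6A, Msln and Upk1b and, if necessary, selecting on SCA1. However, you plate only cells positive for the Dpt reporter. Dpt is expressed by the stellate-type fibroblasts and not by mesothelium, so your sort already separates them. A second sort would cost you cells and add handling.

1. Keep the reporter gate and your routine checks the same for all four preparations, so that each starts from a comparable population.
2. Divide each preparation between vehicle and TGF-beta1 wells at equal density. Both conditions will then share any activation caused by isolation and sorting.
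3. Begin treatment on the same early culture day each time, using the same serum concentration. Stellate cells activate on plastic, and a rising baseline can hide a response.
4. Harvest treated and control wells together at 24 hours. Run Col1a1 and Acta2 alongside two reference genes that are stable under treatment, with no-template and no-reverse-transcriptase controls.
5. Average the technical replicates and subtract the mean reference Ct from each target Ct to get ΔCt. Within each preparation, subtract vehicle ΔCt from treated ΔCt to get ΔΔCt. Fold change is 2^(−ΔΔCt), provided amplification efficiencies are close to 100%.
6. Compare the paired ΔCt values, treating each preparation as one biological replicate, and report the effect with its confidence interval.

You can read a consistent increase as a response of your stellate cells to TGF-beta1.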